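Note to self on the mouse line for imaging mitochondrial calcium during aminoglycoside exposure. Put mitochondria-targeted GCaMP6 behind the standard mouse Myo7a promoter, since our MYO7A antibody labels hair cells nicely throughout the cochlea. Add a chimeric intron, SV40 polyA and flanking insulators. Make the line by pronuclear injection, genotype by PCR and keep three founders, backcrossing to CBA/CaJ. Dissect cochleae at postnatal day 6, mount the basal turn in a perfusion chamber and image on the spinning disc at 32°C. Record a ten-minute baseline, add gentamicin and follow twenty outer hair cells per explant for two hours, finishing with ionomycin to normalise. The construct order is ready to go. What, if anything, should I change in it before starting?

The experiment depends on having enough sensor in one particular population, the basal outer hair cells at postnatal day 6, so each part of the construct should be judged against that.

The intron, polyA and insulators are sensible. Random integration can cause silencing or patchiness, but three founders give reasonable protection. Backcrossing to CBA/CaJ is fine, and hair cells in the basal turn should have working transduction channels for gentamicin entry by that age. Matrix pH changes and sensor saturation can complicate the late signal, but those are matters of interpretation and don't justify holding up the order.

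The weaker step is going from the antibody to the promoter. The staining shows that MYO7A protein is present, whichever transcript produced it and whichever distant enhancers helped. Your construct takes just one promoter fragment. Myo7a has alternative transcription starts, and an antibody against a shared region cannot distinguish their products. Uniform staining is therefore compatible with the standard promoter working well in inner hair cells and apical outer hair cells while basal outer hair cells rely largely on another start.

That is the pattern I would be worried about here, although it remains a risk for this particular fragment. Extra founders and insulators would not fix it, because every insertion would lack the same regulatory information. PCR would report a successful line, and you might discover only after months of breeding that the cells you need are too dim. Ionomycin cannot normalise a signal that is barely there, and moving to the apex would mean studying cells less vulnerable to gentamicin.

Prestin regulation would be an awkward substitute because expression is still rising at that age. Myo15 is active in both hair cell types earlier, and its promoter fits your existing design.

I would replace the Myo7a promoter with the mouse Myo15 promoter before ordering and keep the rest. I am fairly confident that this is the safer choice, though not certain the original would fail. Before extensive backcrossing, check each founder's day 6 offspring for usable mitochondrial fluorescence specifically in basal outer hair cells.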